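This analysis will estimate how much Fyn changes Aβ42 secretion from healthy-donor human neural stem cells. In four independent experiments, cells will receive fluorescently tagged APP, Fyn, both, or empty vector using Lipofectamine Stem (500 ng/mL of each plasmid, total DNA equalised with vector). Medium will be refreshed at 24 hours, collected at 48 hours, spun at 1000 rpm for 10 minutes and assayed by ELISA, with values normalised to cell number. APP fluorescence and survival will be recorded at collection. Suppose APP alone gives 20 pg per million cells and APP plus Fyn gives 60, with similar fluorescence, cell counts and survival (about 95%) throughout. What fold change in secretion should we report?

Let's put the arithmetic up first: 60 divided by 20 is three, and the difference is 40 pg per million cells. Both values cover the same 24-hour window after the medium change, so we only need to ask whether something besides secretion could supply that extra 40 pg.

We might worry that overexpression kills cells, which then spill their internal Aβ42. A gentle spin would remove cells but leave that soluble peptide behind. However, about 5% of cells are dead in both groups, so leakage should contribute similarly to each. Even if Fyn killed a further 2% without our noticing, those cells would have to release roughly 2,000 pg per million, a hundred times the daily output of the APP-only culture. That is implausible for a peptide that is mostly exported once made. Cells that had disintegrated could escape the viability stain, but substantial losses would lower the cell counts, and those match too.

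We could also ask whether the cotransfected cells simply express more APP. Each group gets the same APP plasmid dose and total DNA, and fluorescence is similar. The tag is an imperfect measure of full-length APP because cleaved fragments can still fluoresce, but it would be unlikely to hide a threefold difference in expression. Cell numbers are also similar, so normalisation isn't creating the ratio.

We should therefore report that Fyn coexpression raised Aβ42 secretion about threefold relative to APP alone, from 20 to 60 pg per million cells over the 24 to 48 hour interval. That is a 200% increase, measured as net accumulation in the medium of APP-transfected cultures. We can give the confidence interval from the four within-experiment ratios and show the vector and Fyn-only values alongside, with no correction needed for cell death.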